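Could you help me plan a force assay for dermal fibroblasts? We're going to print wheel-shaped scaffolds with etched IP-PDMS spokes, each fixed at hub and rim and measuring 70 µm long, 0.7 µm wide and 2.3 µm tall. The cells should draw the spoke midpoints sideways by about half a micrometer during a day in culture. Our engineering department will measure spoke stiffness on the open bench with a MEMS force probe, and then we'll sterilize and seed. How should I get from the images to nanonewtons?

The open bench is what catches my eye, since your stiffness would come from dry spokes while your cells pull on submerged ones. Each spoke is a slender, etched IP-PDMS beam clamped at both ends, and these measure about six times less stiff in liquid. Your forces would come out roughly sixfold high. Calculating the stiffness misses the other way, by about three to eight times.

I would move the calibration to an atomic force microscope with a liquid cell. Print matching spokes at a substrate edge, etch them with the wheels, and mount them at 90° so the probe pushes the way a fibroblast pulls. Using a calibrated tipless cantilever with stiffness k_c near 0.005 N/m, record slow force curves to 2 nN in 37°C medium, on rigid substrate and at midspan.

Divide the rigid slope by the spoke slope to get S. Then k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt. Repeat the next day, expecting little change, and multiply each midpoint displacement by this wet k.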